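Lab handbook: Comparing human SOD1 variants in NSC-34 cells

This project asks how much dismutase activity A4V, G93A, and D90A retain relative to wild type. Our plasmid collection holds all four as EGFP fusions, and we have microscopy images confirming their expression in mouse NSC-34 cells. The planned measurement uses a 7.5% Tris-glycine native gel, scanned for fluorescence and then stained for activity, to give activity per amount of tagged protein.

The activity stain detects the cells' own mouse SOD1, which runs too close to SOD1-EGFP on these gels for accurate densitometry. Because the mouse enzyme is not fluorescent, it adds activity while leaving the scan looking clean. Weak or poorly expressed variants should be inflated most.

1. **Reclone wild type and all variants as tdTomato fusions.** This matters most, because these separate well enough to quantify. Keep EGFP for imaging and denaturing immunoblots.
2. Transfect, including untransfected cells and inactive G85R-tdTomato to reveal activity that does not come from a fusion.
3. After about 48 hours, lyse in cold 100 mM Tris, pH 7.5, with 0.1% Triton X-100 and protease inhibitors to preserve activity. Clear the lysate to remove insoluble material.
4. Choose a loading from a dilution series, since both signals must respond linearly.
5. Use a native 4.5% stacking and 7.5% resolving gel, both at pH 8.8. Run at 60 V for 30 minutes and 125 V for 2.5 hours, at 4°C to limit heating.
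6. Scan fluorescence, stain the same gel with NBT/riboflavin, and align the images to match protein with activity.
7. Confirm that neither control shows clearing at the fusion positions, adjusting gel percentage or run length if needed. The evidence for this tag is qualitative and limited to one cell line and gel system.
8. Identify monomers, dimers, and oligomers, because counting only dimers can miss most of a mutant protein.
9. Divide background-subtracted fusion clearing by the matching fluorescence, excluding the mouse band. For comparability, use the same species throughout and normalize to wild type on that gel. Report dimer fraction separately.

The result is activity per soluble fusion. It depends on copper loading and does not measure intrinsic catalysis. For a positive control, pool and replate wild-type transfectants after six hours to equalize transfection, then treat half with 0.5 µM CuATSM.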